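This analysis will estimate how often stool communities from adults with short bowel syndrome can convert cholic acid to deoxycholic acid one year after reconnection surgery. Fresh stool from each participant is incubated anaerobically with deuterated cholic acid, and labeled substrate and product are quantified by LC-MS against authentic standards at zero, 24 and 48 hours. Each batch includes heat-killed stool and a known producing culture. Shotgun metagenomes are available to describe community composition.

We will classify a sample as converting when labeled deoxycholic acid rises above both the quantification limit and the heat-killed control, provided the positive control works. We will report the proportion converting with an exact 95% binomial interval.

Inferring capacity from reads would require a call centered on baiE, because several other bai genes can be detected in short bowel stool that lacks the activity. Here the labeled product demonstrates the reaction directly, and gene matches play no part in the outcome. The standard assay interpretation therefore applies.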